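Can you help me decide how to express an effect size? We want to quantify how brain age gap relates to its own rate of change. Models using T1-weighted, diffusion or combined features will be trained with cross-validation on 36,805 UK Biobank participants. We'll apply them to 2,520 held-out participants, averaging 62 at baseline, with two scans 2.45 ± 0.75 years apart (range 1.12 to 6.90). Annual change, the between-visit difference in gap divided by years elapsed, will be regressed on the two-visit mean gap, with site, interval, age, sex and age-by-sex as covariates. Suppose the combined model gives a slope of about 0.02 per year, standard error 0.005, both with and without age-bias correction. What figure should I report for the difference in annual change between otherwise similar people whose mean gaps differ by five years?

The slope responds to the covariance between the difference in gap and the mean gap, which equals half the change in variance between visits. A positive slope therefore means that adjusted gaps fan out over time. With no real divergence and equally noisy scans, it would be zero, because using the two-visit mean cancels the regression to the mean that a baseline predictor would introduce.

Noisier second scans could give the same signal. A slope of 0.02 over 2.45 years requires variance to grow by about 10%. Assuming, roughly, a gap standard deviation of three to four years and scan noise of one year, error variance would need to about double at follow-up. That is unlikely with a standardised protocol. Equal noise of that size would shrink the slope by only a few percent.

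Unequal intervals could matter if scheduling tracked the gap, or if a fixed offset between visits were divided by different durations. However, change is already annualised and interval is a covariate, so a strong remaining link between scheduling and gap would be needed, and nothing here suggests one. Short intervals mainly make the rates noisier, which robust standard errors accommodate. Age bias is likewise largely absorbed by the age covariate, so agreement with and without correction is expected and is not independent confirmation.

The figure to report is 5 × 0.02, or about 0.10 years of brain age gap per calendar year, with a standard error of 0.025 and a 95% confidence interval of roughly 0.05 to 0.15. Among otherwise similar participants, a five-year higher mean gap is thus associated with about 1.2 additional months of gap change per year (roughly 0.6 to 1.8). This describes an association over the observed follow-up and should not be presented as a forecast from one baseline scan.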